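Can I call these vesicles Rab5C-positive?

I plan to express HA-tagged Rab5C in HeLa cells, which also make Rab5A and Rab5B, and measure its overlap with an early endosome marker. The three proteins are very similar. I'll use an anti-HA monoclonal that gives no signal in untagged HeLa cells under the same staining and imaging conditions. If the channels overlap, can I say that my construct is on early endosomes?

These images arise when an antibody binds its epitope and a fluorescent secondary reveals the spot, so the question is which proteins carry that epitope.

Identity becomes a problem when a serum is directed against a region that relatives share. Even serum raised in a knockout can bind a paralog that the host expresses, as GGA3 serum does with GGA1 on immunoblots. With such a reagent, particularly against a scarce target, you would measure the family members in your own cells and require staining to disappear in target-null cells that retain the others.

Your antibody, however, recognizes HA, which Rab5A and Rab5B lack. Your untagged cells contain both relatives and are blank under the same conditions. That already ties the signal to the construct, however abundant the other Rabs are.

Go ahead with ordinary colocalization. Keep acquisition settings matched, check for bleed-through, and measure overlap across independent cultures. If the channels coincide, report that HA-Rab5C localizes to early endosomes.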